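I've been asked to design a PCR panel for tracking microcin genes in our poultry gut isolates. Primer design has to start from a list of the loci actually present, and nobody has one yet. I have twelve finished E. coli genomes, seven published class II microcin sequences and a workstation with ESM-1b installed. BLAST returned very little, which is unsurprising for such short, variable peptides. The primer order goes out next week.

Any locus I miss gets no primers, so the search matters most, and within it the distance measure. My habit would be cosine, but against a whole genome it can leave a true microcin off all seven shortlists. Perhaps the vector length it throws away carries useful information, though that explanation is untested.

First I'll extract every ORF of 30–150 residues in all six frames, since gene callers can skip these genes. I'll embed the ORFs and the full-length queries, average over residues and leave the vectors unscaled.

For each query q and ORF x, I'll compute the Manhattan distance, d = Σ|qᵢ − xᵢ|, and sort smallest first. Euclidean would do about as well. I must make sure no helper function normalizes to unit length, because Euclidean would then reproduce the cosine order exactly.

The evidence is narrow and other labs report mixed results, so I need my own control. Do my known microcins retrieve one another in the top five, with self-matches removed, among a full genome's ORFs? A few hundred decoys could hide a failure. I'll accept standardization or another metric only if it does at least as well.

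Next I'll plot the 50 smallest distances per query, favoring ORFs that come first or second for several queries and stand apart from the rest by a gap.

False positives may be anything from a minority to most of the hits. I'll therefore look for a double-glycine-type leader of 15–18 residues, hydrophobic residues at −4, −7 and −12 from the cleavage site, and roughly 12–26% glycine. I'll also check nearby for a peptidase-containing ABC exporter and a membrane fusion protein.

Finally, I'll search separately for that exporter, since finding it without a candidate suggests I overlooked something. I'll write "not detected" only if this exact pipeline passed the control. The surviving loci go to primer design, labeled as unconfirmed candidates.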